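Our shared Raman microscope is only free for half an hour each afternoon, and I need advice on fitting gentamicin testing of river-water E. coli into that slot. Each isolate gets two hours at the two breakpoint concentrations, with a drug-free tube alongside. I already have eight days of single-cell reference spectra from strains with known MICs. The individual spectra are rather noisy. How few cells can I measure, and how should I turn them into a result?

Budget initially for five cells per tube, including the control, at 15 seconds each, and judge the treated cells one by one.

Although averaging would smooth your noise, it could also remove the signal. Close to the MIC, gentamicin can leave a mixture of normal-looking cells, cells with stronger nucleic-acid and weaker protein bands, and their mirror images. The last two offset each other, and catching both requires a curved decision boundary.

Convert all corrected, normalised spectra to d = x − mean(controls), matching strain and afternoon. Fit a support vector machine with kernel exp(−γ‖d−d′‖²) to your susceptible references, using drug-free cells as negatives and cells at inhibitory doses as positives. An isolate is susceptible if at least three of five cells are positive at the susceptible breakpoint. It is resistant if at least three are negative at the resistant breakpoint.

Five is a provisional number with little evidence behind it. Repeatedly draw five, seven and eleven cells from both treated and control tubes on days excluded from training, and adopt the smallest number giving dependable calls.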